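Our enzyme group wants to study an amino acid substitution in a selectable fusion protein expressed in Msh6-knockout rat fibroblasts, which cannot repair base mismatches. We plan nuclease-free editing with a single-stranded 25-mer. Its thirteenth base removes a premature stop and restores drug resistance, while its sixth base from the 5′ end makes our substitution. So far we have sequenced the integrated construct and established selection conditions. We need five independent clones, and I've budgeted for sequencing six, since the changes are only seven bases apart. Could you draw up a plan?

Being close together will not keep those changes linked. The cell may incorporate as few as eight nucleotides, and the first six to eight are usually discarded, apparently by an endonuclease acting on the annealed oligo. Six colonies from an ordinary backbone could easily contain no useful clone.

1. Make base 13 a locked nucleic acid (LNA), and keep base 6 as ordinary DNA.
2. Specify phosphorothioate linkages at 6–7, 7–8 and 8–9, and phosphodiesters everywhere else. The rule for a 5′ change at k is to protect from k to k+3. This choice matters most and can turn a small minority of double edits into a large majority. Terminal protection leaves the relevant bonds open, and a block set further inward still allows a cut between it and your substitution.
3. Check the orientation on the order form. A change in the 3′ arm needs different treatment, because that side appears to be trimmed by exonucleases before annealing. There you would make the changed base an LNA and avoid further LNAs beyond it, which sharply reduce editing.
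4. Run a pilot with and without the three linkages. Seed generously, as the outer mismatch reduces yield even in repair-deficient cells.
5. Record resistant colonies per cell and the sequenced fraction p with both changes. Scale up the design with the higher product.
6. Take the smallest n for which Binomial(n, p) is at least five with 95% probability. This is 7 for p = 0.9, 10 for 0.7 and 18 for 0.45. Budget provisionally for ten, and freeze extras.

The protection has been shown for only one position at one mouse locus, so rely on your own p. Do not assume it will work in repair-proficient fibroblasts, which usually remove both changes, or in donors for nuclease-induced breaks.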